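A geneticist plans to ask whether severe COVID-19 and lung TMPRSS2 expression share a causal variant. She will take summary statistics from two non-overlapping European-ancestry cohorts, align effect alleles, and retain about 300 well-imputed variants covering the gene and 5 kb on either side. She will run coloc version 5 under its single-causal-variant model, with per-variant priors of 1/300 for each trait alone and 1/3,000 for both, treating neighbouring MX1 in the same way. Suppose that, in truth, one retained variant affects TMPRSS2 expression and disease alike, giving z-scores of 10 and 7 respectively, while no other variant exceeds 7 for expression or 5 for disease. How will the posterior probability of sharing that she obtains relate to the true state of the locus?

Coloc weighs five hypotheses: no association, association with expression only, with disease only, with both through different variants (H3), or with both through one variant (H4). Its assumptions fit here, since there is one causal variant, it is retained, and the cohorts are independent and of similar ancestry.

The priors deserve a check because they are far larger than the defaults. Across 300 variants, H3 receives a weight of about 300 × 299 × (1/300)², or roughly 1, while H4 receives 300/3,000, or 0.1. She therefore starts at about ten to one against sharing. That could sway a weak result, so the question is how strongly these data overcome it.

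Each variant's Bayes factor scales roughly as exp(z²/2), assuming similar standard errors and little shrinkage. Peaks of 10 and 7 make the first three hypotheses negligible. H3 must then assign at least one trait to a variant other than the shared peak. The cheapest move is to a disease variant with z = 5, which costs a factor of about exp[(49 − 25)/2], or 160,000. Moving the expression signal costs far more.

Any one shared configuration also has 30 times the prior weight of any one distinct pair, because (1/3,000)/(1/300)² = 30. Even if all 299 other variants reached z = 5 for disease, the odds of H4 over H3 would be roughly 30 × 160,000/299, or 16,000 to one. Realistic shrinkage could lower that by around an order of magnitude without altering the conclusion. The narrow window contains the causal variant, and the separate MX1 analysis does not enter this calculation.

She will obtain a posterior probability of sharing close to 1, very likely above 0.99, correctly reflecting the shared causal variant.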